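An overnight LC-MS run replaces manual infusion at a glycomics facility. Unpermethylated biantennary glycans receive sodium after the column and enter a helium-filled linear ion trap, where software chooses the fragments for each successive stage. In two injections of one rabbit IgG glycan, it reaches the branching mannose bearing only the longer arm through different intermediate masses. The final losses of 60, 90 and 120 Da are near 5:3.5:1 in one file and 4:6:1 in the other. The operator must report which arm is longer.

A sodiated 1→6-linked reducing hexose fragments differently depending on the cleavage that produced it.

Question 1. Why do the files differ?

Answer. Losing the core last gives about 5:3.5:1, whereas losing the 3-arm last gives about 4:6:1. Both fit a longer 6-arm.

Question 2. Does the leading 90 Da loss establish 1→3 or a mixture?

Answer. It establishes neither. For 1→3, it must reach five times each other loss.

Question 3. What should the operator run next?

Answer. She should program both cleavage orders explicitly and confirm that the pattern follows the order, including a known standard to verify these empirical ratios locally.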